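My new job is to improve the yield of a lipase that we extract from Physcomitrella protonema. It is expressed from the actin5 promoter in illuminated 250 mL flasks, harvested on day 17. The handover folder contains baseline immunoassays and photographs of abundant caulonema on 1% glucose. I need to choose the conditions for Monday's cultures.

Those photographs tell me nothing about lipase. Sugar and auxin each trigger caulonema, but they push product in opposite directions. By day 17, 1% glucose could cost me most of the enzyme without buying extra tissue, and sucrose can do similar damage after a reassuring first week.

On Monday I will start six sugar-free flasks, then give three of them 10 µM 1-naphthaleneacetic acid on day 3. I will assay through harvest and compare lipase per gram multiplied by fresh weight. Since the sugar evidence comes from one line, parallel glucose flasks can check ours.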